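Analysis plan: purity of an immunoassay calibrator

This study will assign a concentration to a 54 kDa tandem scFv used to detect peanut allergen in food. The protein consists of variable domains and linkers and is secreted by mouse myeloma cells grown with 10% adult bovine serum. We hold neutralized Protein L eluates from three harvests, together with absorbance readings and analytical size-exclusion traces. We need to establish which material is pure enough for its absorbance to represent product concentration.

Monomer peak area will not be accepted as purity. Bovine kappa chains of about 50 kDa can survive Protein L capture and coelute with the product, inflating its apparent concentration. IgG and albumin–product complexes can also carry over. Evidence for this is limited and comes from plasma, which holds roughly ten times as much IgG as our medium, so we will first assay each eluate by bovine IgG ELISA.

Eluates with appreciable IgG will be exchanged into PBS, pH 7.2, and applied to Protein G. The resin retains IgG, and we will collect the Fc-free calibrator in the unbound fraction. We will report product recovery and IgG removal, defined as 1 − (IgG mass after / IgG mass before).

After Superdex 200 separation, about 500 ng per fraction will be silver stained on 8% gels, with and without reduction. A 50 kDa band that shifts to about 25 kDa will be scored as probable light-chain dimer. Immunoblots will distinguish albumin from product. Only the cleanest monomer fractions beyond the dimer shoulder will be pooled, and any residual contamination will be reported with the assigned concentration.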